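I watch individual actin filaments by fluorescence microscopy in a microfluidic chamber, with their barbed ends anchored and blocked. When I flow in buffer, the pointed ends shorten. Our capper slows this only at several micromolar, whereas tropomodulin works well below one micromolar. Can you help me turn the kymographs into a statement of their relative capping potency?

Every end in your kymographs is shrinking. Those movies cannot show how well either protein blocks addition, which for some cappers takes about a hundredfold less protein and could reverse your ranking.

Flow in 2 µM ATP-actin with each capper, starting at low nanomolar concentrations and increasing past the midpoint. Divide pointed-end growth speeds by the capper-free speed, then fit r = 1 − A·c/(K + c) for maximal inhibition A and midpoint K over concentration c. Report growth and shortening potencies separately. Evidence for such gaps is narrow, so let this titration decide.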